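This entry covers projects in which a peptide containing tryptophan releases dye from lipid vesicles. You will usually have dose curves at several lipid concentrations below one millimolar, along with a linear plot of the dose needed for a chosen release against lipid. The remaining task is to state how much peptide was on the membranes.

At such dilute lipid, much peptide may remain free, and leakage does not measure it.

1. Treat leakage-derived partition coefficients as apparent, because limited evidence suggests they can run severalfold high.
2. Collect blank-corrected tryptophan spectra without dye across your incubation conditions, because partitioning can rise and fall with either concentration.
3. Separate free from blue-shifted bound emission with two log-normal bands, fixing the free position and width from a buffer-only peptide standard.
4. Multiply the standard's concentration by the free-band amplitude ratio, sample over standard, to obtain free peptide. The remainder is bound.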